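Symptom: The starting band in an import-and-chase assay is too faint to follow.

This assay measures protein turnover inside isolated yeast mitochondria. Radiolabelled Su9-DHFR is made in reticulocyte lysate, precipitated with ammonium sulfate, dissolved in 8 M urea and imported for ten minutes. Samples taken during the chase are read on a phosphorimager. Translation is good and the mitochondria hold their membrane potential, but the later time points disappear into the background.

Su9 is a strong presequence, and this preparation takes it out of its lysate. Although unfolding DHFR ought to help, precipitation followed by urea can lower import of this fusion, probably by removing cytosolic targeting factors. That explanation is less firmly established for Su9 than for Oxa1.

Remedy: Omit both treatments and leave the translation undiluted. Warm 50 µg of mitochondria per sample for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Add the lysate last and mix at once. Start at 1% by volume, then titrate lysate and mitochondria until loading levels off. End the pulse with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

Confirmation: Import equal portions of one translation, prepared each way, for your usual pulse. Digest with 100 µg/ml proteinase K for 30 minutes on ice. Include mitochondria without membrane potential, since folded DHFR can survive digestion outside them. Use whichever preparation gives more protected mature signal.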